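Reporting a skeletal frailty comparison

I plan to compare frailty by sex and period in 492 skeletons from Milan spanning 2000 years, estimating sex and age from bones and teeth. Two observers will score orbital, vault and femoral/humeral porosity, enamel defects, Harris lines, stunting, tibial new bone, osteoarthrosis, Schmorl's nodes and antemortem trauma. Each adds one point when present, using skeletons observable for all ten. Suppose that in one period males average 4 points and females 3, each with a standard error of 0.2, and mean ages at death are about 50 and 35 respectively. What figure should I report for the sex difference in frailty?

You cannot yet report a figure for frailty. You can report that males averaged 1.0 more lesion types than females (standard error 0.28, 95% confidence interval about 0.4 to 1.6), unadjusted for age.

The males lived about 15 years longer, and osteoarthrosis, healed trauma and, to some extent, Schmorl's nodes accumulate with age. These items also reflect workload and injury, which need not indicate vulnerability to death. If each were roughly 30 percentage points more common in the older group, they would account for almost the entire gap. The higher male score could therefore simply record longer survival, while the females, who died younger, may have been as frail or frailer.

Compare the sexes within overlapping age groups, or model the score with age at death included. Then check how each lesion relates to age at death, and show childhood stress markers separately from degenerative and traumatic lesions. Report that age-adjusted difference alongside the survival difference, since the one-point gap could shrink, vanish or reverse.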